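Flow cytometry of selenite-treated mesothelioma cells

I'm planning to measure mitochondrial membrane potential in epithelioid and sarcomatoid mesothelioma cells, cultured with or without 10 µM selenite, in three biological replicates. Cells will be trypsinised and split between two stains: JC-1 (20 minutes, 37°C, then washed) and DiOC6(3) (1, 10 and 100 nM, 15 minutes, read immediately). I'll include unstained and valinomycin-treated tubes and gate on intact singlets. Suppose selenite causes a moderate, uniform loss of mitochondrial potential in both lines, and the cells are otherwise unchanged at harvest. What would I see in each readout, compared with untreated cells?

Both lines should shift as single populations, with a lower JC-1 red/green ratio and dimmer DiOC6(3) fluorescence, lying between the untreated and valinomycin tubes. DiOC6(3) also stains the endoplasmic reticulum and other membranes, which could obscure that shift, but mainly at higher concentrations. At 1 nM its uptake largely follows potential, and with the cells otherwise unchanged, the non-mitochondrial contribution is the same in both groups. Expect the clearest proportional drop at 1 nM, probably also at 10 nM, and a blunted or absent one at 100 nM, with valinomycin showing each concentration's responsive range. JC-1 and low-dose DiOC6(3) should therefore agree in reporting a real, partial depolarisation.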